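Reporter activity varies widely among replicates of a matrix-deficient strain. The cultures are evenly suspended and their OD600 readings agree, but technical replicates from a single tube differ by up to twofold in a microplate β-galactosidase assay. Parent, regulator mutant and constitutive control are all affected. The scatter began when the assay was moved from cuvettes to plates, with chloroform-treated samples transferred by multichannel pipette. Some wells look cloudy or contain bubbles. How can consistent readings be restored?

Most likely you are carrying chloroform and cell debris into the plate. Chloroform attacks polystyrene and clouds the wells, and it drips from tips, so volumes vary too. Bubbles, especially from SDS, add further false absorbance.

The quickest fix is to run and stop the reactions in polypropylene tubes or a deep-well block, then spin for five minutes at full speed in a microfuge or ten minutes at about 3,000 g for a block. Transfer 150 to 200 µL from the top into a fresh plate, staying well clear of the chloroform at the bottom. Reverse pipette to avoid bubbles, and pop any survivors with a fine needle. Read at 420 and 550 nm. A550 should be near the blank, and I would repeat wells where it is high.

To confirm the cause, take one stopped reaction and load eight wells your current way, then spin the remainder and load eight more. If only the spun set agrees, carryover was responsible. If both scatter, dispense a yellow dye with the multichannel and look for a bad channel or loose tips. If both agree, the variation arises earlier, from uneven permeabilisation or timing. In that case, vortex every sample for the same 10 to 15 seconds, equilibrate to assay temperature, and add ONPG and carbonate in the same order at the same pace.

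For routine plate work, I would drop chloroform altogether. Use Z buffer with about 0.2 mg/mL lysozyme for 30 minutes for Bacillus, or a detergent reagent such as PopCulture with lysozyme for Gram-negatives. Add ONPG to about 0.7 mg/mL, read A420 every minute at 28 to 30 °C, and divide the linear slope by OD600 and culture volume. Slopes are unaffected by fixed differences in well background.

Aim for technical replicates within about 10%, and run your constitutive control alongside in cuvettes once, since the different path length changes the absolute units.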